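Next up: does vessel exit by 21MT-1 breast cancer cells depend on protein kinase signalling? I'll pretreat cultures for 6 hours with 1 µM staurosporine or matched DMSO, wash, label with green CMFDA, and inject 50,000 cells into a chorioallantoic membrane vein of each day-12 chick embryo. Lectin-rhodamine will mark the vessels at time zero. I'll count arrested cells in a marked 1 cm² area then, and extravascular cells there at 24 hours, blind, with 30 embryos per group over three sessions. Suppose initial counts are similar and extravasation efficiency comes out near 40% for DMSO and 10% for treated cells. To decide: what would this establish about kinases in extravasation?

Staurosporine inhibits a broad range of kinases, and 1 µM for several hours is a standard way to induce apoptosis. Washing will not rescue cells already committed to dying. Those cells can still retain CMFDA and lodge in capillaries, since initial arrest is largely mechanical, so similar starting counts do not show equal viability.

To be counted at 24 hours, a cell must both exit and survive. If only a quarter of treated cells survived and those exited normally, 40% would become 10%. That much death is entirely plausible at this exposure, and only the treated group faces it. Blinding and 30 embryos cannot separate the explanations.

The result would therefore show that pretreatment leaves fewer extravascular cells, without establishing that exit requires kinase signalling. Before using embryos, I'll follow treated, washed cells for 24 hours with cell counts and annexin V staining. I'll then choose an exposure that preserves viability, preferably with a more selective inhibitor, and count both intravascular and extravascular cells at earlier times too.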